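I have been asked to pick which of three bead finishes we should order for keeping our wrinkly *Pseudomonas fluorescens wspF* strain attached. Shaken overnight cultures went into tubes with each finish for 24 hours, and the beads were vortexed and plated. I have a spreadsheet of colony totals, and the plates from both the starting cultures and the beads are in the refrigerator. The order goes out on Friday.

I should recount the starting and bead plates, separating smooth from wrinkly, before ranking anything. Two days of growth can leave around a third of colonies smooth, probably through suppressors of costly matrix production, and beads carry those cells too. The highest total might therefore belong to a finish holding fewer wrinkly cells.

For each replicate, I will compare smooth / (smooth + wrinkly) before and after attachment, then rank by wrinkly colonies × dilution factor × recovery volume / plated volume. That one-third estimate is thinly supported, so my own counts must decide.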